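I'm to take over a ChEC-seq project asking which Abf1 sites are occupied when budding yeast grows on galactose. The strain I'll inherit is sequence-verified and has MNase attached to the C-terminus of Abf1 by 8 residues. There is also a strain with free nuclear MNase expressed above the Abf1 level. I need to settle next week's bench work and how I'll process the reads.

The construct comes first. An 8-residue linker would hold me up with Rap1, where I'd expect no detectable cutting, or with an untried factor, which I'd compare against a 33-residue fusion and free MNase. But this is Abf1, tagged at the C-terminus in budding yeast, and it gives essentially the same pattern with either linker. I'll use the strain as it is.

I'll permeabilise both strains with 0.1% digitonin for 5 minutes at 30°C, then add calcium chloride to 2 mM. Aliquots from a short time course will go into an equal volume of 400 mM NaCl, 20 mM EDTA, 4 mM EGTA and 1% SDS. For strong sites I want about 30–40 seconds, before signal over background declines.

After sequencing the small fragments, I'll scale end counts at each base by genome size over mapped fragments and subtract the equally scaled free MNase track. Then I'll average 100 bp windows around oriented Abf1 motifs. The next job is to start the galactose cultures.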